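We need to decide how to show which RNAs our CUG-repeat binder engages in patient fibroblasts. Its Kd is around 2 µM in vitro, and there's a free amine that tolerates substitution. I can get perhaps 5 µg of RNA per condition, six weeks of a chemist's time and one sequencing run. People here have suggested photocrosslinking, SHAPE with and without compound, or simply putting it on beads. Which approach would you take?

I'd use photocrosslinking followed by pulldown and sequencing (Chem-CLIP). At 2 µM, a noncovalent complex will probably wash off beads, while SHAPE needs deep coverage and can miss binding that barely changes the structure.

Have the chemist attach a diazirine-alkyne to the amine and make a matching control lacking the RNA-binding portion. Even with RNA this scarce, accept the losses from clicking the tag on afterwards. Preinstalled desthiobiotin or its linker can crosslink to unrelated RNA and bury the target in background, and biotin may do likewise. Check that the probe retains affinity, since acylation removes the amine's charge, and that it labels CUG RNA only with UV.

Start with 5 µM probe for a few hours, rinse in cold PBS and irradiate at 365 nm for 10 minutes on ice, lid off. Extract the RNA, keep 10% as input, click on biotin and capture. Sequence triplicates of probe, control probe and probe plus 10- to 20-fold excess parent, alongside inputs, using a low-input, random-primed kit with UMIs. Add healthy fibroblasts if there's room.

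Before committing the run, confirm by qPCR that 5 µg gives competable enrichment of DMPK over two unrelated transcripts, assuming this is DM1. Quantify it through flanking sequence and keep fragmentation until after capture, because pure repeat reads map poorly.

If the diazirine yield is too low, try a chlorambucil probe, which often captures more but favours guanines. Keep targeted SHAPE for mapping sites on confirmed hits, and beads for a rough check with purified RNA.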